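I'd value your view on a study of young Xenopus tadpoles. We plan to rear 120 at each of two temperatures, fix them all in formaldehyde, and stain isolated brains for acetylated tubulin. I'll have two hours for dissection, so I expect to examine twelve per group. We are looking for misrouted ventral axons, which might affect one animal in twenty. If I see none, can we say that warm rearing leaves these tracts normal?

Your sample size is being set by a preparation step. When each specimen must be opened by hand, most of a large collection goes unexamined and uncommon outcomes slip through. The fixative can lock in that limit, since cross-linking probably makes it harder for an enzyme to do the opening for you.

If one warm-reared tadpole in twenty is affected, twelve brains will contain no example more than half the time. You could declare the tracts normal with several affected animals still in the tube.

Before fixing the cohort, try a method from larval zebrafish. Fixed in 2% trichloroacetic acid (TCA) and briefly exposed to collagenase, they disintegrate with gentle swirling and leave whole brains that stain well for tubulin. Tadpoles may behave differently, so this needs a pilot.

Fix some anesthetized spares overnight at 4°C in 2% TCA in PBS with 1% Triton X-100. Wash, try 10, 15 and 20 minutes in 1 mg/mL collagenase in PBS, then wash and swirl. Count the intact brains, and compare their staining with a few dissected, formaldehyde-fixed ones. If recovery is good and the ventral tracts are continuous, fix both groups in TCA and score every brain.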